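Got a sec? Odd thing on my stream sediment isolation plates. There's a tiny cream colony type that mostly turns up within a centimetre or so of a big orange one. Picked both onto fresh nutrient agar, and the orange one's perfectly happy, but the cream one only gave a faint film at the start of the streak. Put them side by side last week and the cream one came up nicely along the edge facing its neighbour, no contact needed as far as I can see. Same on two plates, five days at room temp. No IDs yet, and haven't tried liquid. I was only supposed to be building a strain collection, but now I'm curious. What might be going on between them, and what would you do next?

My best bet is cross-feeding: the orange one releases something diffusible that the cream one needs, such as a siderophore, vitamin or amino acid. Alternatively, it may remove something harmful, particularly peroxide in the agar, or shift the pH favourably. Peroxide could also explain the faint film, since crowded cells can detoxify it together where isolated ones fail.

I'd go in this order:

1. Keep the cream one going beside its helper, and freeze both in 20% glycerol now, since dependent isolates are easily lost.
2. Spread washed cream cells as thin lawns, with an orange spot on one plate and nothing on another as controls. Washing matters because that faint film may reflect carried-over nutrients.
3. Grow the orange one in broth for a few days, filter it at 0.2 µm, and put 50 to 100 µL in a well in another lawn, with plain broth for comparison. A growth halo points to a secreted factor, though a blank doesn't exclude one.
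4. On further lawns, spot yeast extract, a vitamin mix including B12, fresh ferrous sulfate (about 1 mM) and catalase. Rescue by either of the first two suggests a missing nutrient, by iron a siderophore, and by catalase peroxide sensitivity. Check the agar near the orange growth with pH paper too.
5. Sequence both 16S genes, as relatives may have known requirements.

If catalase helps, add it, filter-sterilized, to agar cooled to 45 to 50 °C. Try 100 U/mL, which can turn patchy Edwardsiella ictaluri growth into separate colonies. Your isolate may differ, so compare dilutions with and without it.

Give the plates up to two weeks. If only the living neighbour works, catalogue them as a pair.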